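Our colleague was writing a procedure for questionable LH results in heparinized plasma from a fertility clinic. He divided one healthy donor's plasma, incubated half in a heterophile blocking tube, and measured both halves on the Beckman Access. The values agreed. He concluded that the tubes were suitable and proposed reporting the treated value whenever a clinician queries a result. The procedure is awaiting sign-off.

The review withholds approval, because one donor can easily pass this check even when the tubes are unsuitable. On Access LH, blocking leaves most specimens almost untouched but falsely multiplies a sizable minority by about 2 to 40. His procedure would send those inflated numbers to the clinic as corrections.

He should collect several interference-free plasmas, preferably many, together with queried specimens. Each needs four measurements: untreated and treated on the Access, and untreated and treated on another platform such as Roche Cobas. He should then plot the treated/untreated ratios on a logarithmic axis and give their median, their range, and the fractions that doubled or halved. The upper tail matters most, since the median can look harmless.

Replicates supply the coefficient of variation (CV), and 2.8 × CV sets the limit for noise. A CV of 5%, for example, gives 14%. Larger increases that appear on Beckman alone point to the tube. The evidence comes from limited experience with serum, so the frequency in plasma is unknown. Meanwhile, queried specimens should go untreated to the second platform.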